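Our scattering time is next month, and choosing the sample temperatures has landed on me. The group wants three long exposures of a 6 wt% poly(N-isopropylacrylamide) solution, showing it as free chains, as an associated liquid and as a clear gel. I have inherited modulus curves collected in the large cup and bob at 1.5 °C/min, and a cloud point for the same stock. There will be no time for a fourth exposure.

The associated liquid may occupy only a degree or two, so a small temperature error could waste an exposure. These curves might read low, perhaps through a sensor that heats more sluggishly than the solution. My middle sample could then still be free chains.

Before choosing anything, I will collect ramps at 0.2, 0.3, 0.8 and 2 °C/min, each on unheated stock. Their order will reveal the direction of the bias, and I will trust only onsets that have converged at the slow end. Reports from elsewhere conflict and the mechanism is conjectural, so I also want a thermocouple reading from inside our cup.

The converged G′ upturn, if it holds across 1–30 rad/s, marks entry into the pre-gel state. I must locate gelation separately, by holding at successive temperatures until tan δ is the same at every frequency.

Then the first exposure goes well below the upturn, the second between upturn and gelation, and the third between gelation and clouding, provided that gap exists.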